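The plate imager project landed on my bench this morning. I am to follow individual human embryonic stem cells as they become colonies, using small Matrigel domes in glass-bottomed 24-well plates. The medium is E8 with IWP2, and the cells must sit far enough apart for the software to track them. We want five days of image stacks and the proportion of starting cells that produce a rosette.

I should seed with 1% serum albumin plus 10 µM Y-27632. The plate format changes nothing essential, as these are still lone cells in gel and E8 still has no albumin. With the inhibitor alone, I'd be filming avoidable deaths and scoring them as cells unable to make rosettes. The pair should perform about like 10% CloneR.

For 20 mL, I'll dissolve 200 mg bovine serum albumin in complete E8, filter it, and add 20 µL each of 10 mM Y-27632 and 2 mM IWP2. Cells suspended in this get mixed 1:1 with Matrigel. Once the domes have had 30–60 minutes at 37°C, I'll cover them with more of it.

The imaging schedule needs a pause at 24 hours to remove albumin, while IWP2 and, initially, Y-27632 stay. My day 5 percentage will be 100 × rosettes / starting cells tracked.

Reports from other labs disagree, so I can't assume the gain. My first plate will have three wells apiece for Y-27632, albumin, their combination, and CloneR.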